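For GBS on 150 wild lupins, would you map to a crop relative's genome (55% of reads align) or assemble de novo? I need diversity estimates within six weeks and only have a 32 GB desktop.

I'd assemble de novo in Stacks. With only 55% aligning, mapping would favour conserved regions and probably underestimate diversity. Your desktop should manage it in days.

- Tune on 12 to 20 representative plants, with m = 3 and M = n from 2 to 6. Choose the point where polymorphic loci shared by 80% of plants level off.
- Run all 150, building the catalog from 40 to 50 plants across all populations if memory gets tight.
- If few loci are shared, cstacks may be dropping them. Compare a lighter merge: ustacks (-m 1) on pooled, sample-labelled consensus sequences. Keep widely shared tags, collapse those at least 98% identical so alleles map together, and align to these.
- Remove loci with excessive depth or heterozygosity, since lupins carry ancient duplications.
- Calculate nucleotide diversity with invariant sites included and no minor allele frequency filter.

First, BLAST a few hundred unmapped reads. If they are largely microbial and the plant reads map well, use the crop reference after all.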